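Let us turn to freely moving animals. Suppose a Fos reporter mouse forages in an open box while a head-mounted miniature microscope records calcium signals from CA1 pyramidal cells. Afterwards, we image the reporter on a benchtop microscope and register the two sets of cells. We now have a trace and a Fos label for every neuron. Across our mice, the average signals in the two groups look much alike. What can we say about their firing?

A physiologist would notice that we sorted these cells by Fos induction, which is itself associated with how much fluorescence a spike produces. In slices, induced CA1 pyramidal cells give smaller transients for the same action potentials, while their time courses and intrinsic electrical properties remain similar. Putting the microscope on the animal's head does nothing to remove a difference that lies in the cells.

We should therefore expect common analysis settings to undercount Fos-high spikes. Our matching signals hint at more firing, or another firing pattern, in those cells. Had their signal been larger, we would probably be understating the difference. Had it been smaller, we could not tell which group fired more.

How do we measure the bias? First, we express the same indicator in the same way, cut slices, and image induced cells and their non-induced neighbours under current clamp. Second, we command known numbers of spikes, from singles to bursts, comparing the peak, integral and decay of ΔF/F for each number. Third, we divide the integral per spike in induced cells by that in non-induced cells and call the answer g.

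Fourth, provided the responses are close to linear, we take the high-to-low ratio of integrated ΔF/F per second during foraging and divide it by g. If g happened to be 0.9, equal signals would imply about 11% more spikes. We carry the uncertainty between animals through that division, and quote a range if g shifts with spike number.

Fifth, we make the calibration traces as noisy as our miniature microscope recordings and ask what fraction of each group's spikes our software finds. A detection threshold can penalise the weaker signals further. Finally, we report the rate, amplitude, duration and integral of the foraging transients separately, since counting events misses any lengthening.

Remember that this expectation rests on a little slice work in young mice of one reporter line, with no known mechanism. A different region, reporter or indicator needs its own check, and only electrical recording can separate more spikes from rearranged spikes in the moving animal.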